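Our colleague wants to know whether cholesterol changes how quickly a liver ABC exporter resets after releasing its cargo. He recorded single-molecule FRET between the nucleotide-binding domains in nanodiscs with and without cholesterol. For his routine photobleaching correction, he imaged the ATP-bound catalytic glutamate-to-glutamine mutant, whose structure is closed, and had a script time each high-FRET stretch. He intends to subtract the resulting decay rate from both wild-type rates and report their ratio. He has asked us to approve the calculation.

The customary shortcut treats this mutant as permanently closed, and its flaw is that every opening then counts as bleaching. A structure shows that a state is abundant without showing that it lasts. The mutation holds TmrAB shut for tens of minutes, yet leaves bovine MRP1 reopening after about half a minute, much like wild type.

His script actually measures bleaching plus mutant opening. If the dye lasted 100 seconds and closure 30, the apparent dye lifetime would be about 23 seconds. Subtracting that inflated rate could push the wild-type rates toward zero and make the cholesterol ratio meaningless. We recommend the following before approval.

1. Prepare mutant, untrapped wild type, and wild type with 1 mM orthovanadate, all in 5 mM Mg-ATP and saturating substrate. Neither trap can be assumed better, as some transporters remain largely open in vanadate.
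2. Incubate until fresh fields show a steady high-FRET fraction, and leave the ligands in. Ten to twenty minutes is only a first guess.
3. Lower the power and lengthen the frames, to 300 ms for example, until traces outlast untrapped closures. Very brief openings may be missed.
4. Count and report molecules that never close, then omit them from kinetics.
5. Measure each sample's closed occupancy and dwells. Score reversible FRET drops as openings and irreversible signal losses as bleaching, then apply 1/τ_closed = 1/τ_observed − k_bleach.
6. Use a trap as the reference only if it clearly outlasts untrapped wild type. Otherwise, divide the number of bleaching events during closed segments by the total closed time observed. This censors at opening, so those segments contribute time but no bleaching event.
7. Correct both lipid conditions using bleaching measured under matching illumination, and recalculate the ratio.

The corrected dwell includes both hydrolysis and reopening, so he should report any cholesterol effect as a change in closed lifetime.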